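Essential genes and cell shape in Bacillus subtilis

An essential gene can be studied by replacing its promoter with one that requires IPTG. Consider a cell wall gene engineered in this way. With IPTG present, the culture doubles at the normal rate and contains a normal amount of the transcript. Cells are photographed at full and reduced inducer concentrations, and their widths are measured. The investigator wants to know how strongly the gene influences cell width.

The customary analysis treats the fully induced culture as normal and attributes to the gene only the change seen on lowering IPTG. Its flaw is that the induced culture may already be a partial mutant. An artificial promoter need not reproduce native regulation, and cells can have abnormal dimensions while their average transcript level and doubling time look ordinary. Any defect shared by both cultures disappears from the comparison.

The remedy rests on measuring width itself in cells with native control of the gene.

First, construct an add-back by integrating the gene, with its own promoter and terminator, at a neutral site in the conditional strain.

Second, choose a reduced IPTG concentration that lowers the transcript while largely preserving growth. Image the wild-type parent, conditional strain and add-back side by side at both concentrations, using independent cultures as replicates.

Third, define W as the parent's width at full IPTG, U as the conditional strain's width at full IPTG, and R as its width after depletion. Report the baseline effect U/W, the depletion effect R/U, and their product, the total effect R/W. If lowering IPTG changes the parent's width, divide R by that fold change.

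Fourth, interpret the baseline. When its confidence interval excludes a meaningful departure from 1, the customary analysis is adequate for width. When induced cells are abnormal and the add-back corrects them, the gene influences width even if depletion adds little, since the defect may be near its limit already. Failure to rescue suggests a secondary mutation, a defective add-back or a construct effect, such as altered expression of downstream genes in an operon.

Finally, repeat the comparison in an independent transformant. Heat or cell wall stress can also reveal hidden impairment in induced cells.

Depletion may still fall short of complete loss. There is no dependable figure for how often baseline defects occur, so each strain needs its own check.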